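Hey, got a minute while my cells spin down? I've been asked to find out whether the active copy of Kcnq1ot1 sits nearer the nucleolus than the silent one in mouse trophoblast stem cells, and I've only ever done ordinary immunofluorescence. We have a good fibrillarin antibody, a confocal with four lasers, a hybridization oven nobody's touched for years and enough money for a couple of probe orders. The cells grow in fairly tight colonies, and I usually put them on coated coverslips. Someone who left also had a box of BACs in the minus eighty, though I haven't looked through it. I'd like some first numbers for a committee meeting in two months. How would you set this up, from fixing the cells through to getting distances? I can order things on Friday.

I'd combine fibrillarin staining with RNA FISH to identify the active, normally paternal, copy and DNA FISH to locate both.

On Friday, order about 48 labelled oligos against Kcnq1ot1 RNA, a nick translation kit, fluorescent dUTP, mouse Cot-1, formamide and RNase inhibitor. Check the box for a BAC covering the locus, verify it by PCR, and otherwise order one. Test the oven's temperature too.

- Grow small colonies on gridded coverslips. Fix in 4% paraformaldehyde for 10 minutes and permeabilize in 0.5% Triton for 10.
- Stain fibrillarin with RNase inhibitor present, then postfix.
- Hybridize the oligos overnight at 37°C in 10% formamide, 2× SSC and dextran sulfate. Wash and image with DAPI at 0.2 µm steps.
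- Treat with RNase, then 0.1 M HCl for 5 minutes. Denature in 50% formamide, 2× SSC at 80°C for about 10 minutes, and hybridize 100 ng of denatured BAC with Cot-1 overnight.
- Wash, reimage and align the nuclei.

In Fiji, measure from each DNA spot's centre to the nearest nucleolar edge in 3D, since the RNA cloud's size would bias distances. Compare alleles within nuclei showing two loci and one cloud, skipping giant cells. Call an allele active only if the cloud adjoins it, within about 1 µm, and report how often that holds. Kcnq1ot1 normally stays at its locus, but some RNAs collect elsewhere, so the nearest allele need not be a distant cloud's source.

Allow three weeks for piloting, then aim for 100 nuclei from each of three cultures. If denaturation spoils morphology, try shorter heating first.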